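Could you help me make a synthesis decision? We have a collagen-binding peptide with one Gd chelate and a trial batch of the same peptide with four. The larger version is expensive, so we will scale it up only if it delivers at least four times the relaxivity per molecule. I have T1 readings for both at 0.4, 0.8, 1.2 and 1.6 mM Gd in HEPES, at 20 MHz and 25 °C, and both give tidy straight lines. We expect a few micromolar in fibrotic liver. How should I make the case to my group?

Hold the decision until you have measured more dilute samples. Your lines describe solutions hundreds of times more concentrated than you expect in liver. Even short, hydrophilic peptide conjugates can self-associate, which slows tumbling and raises relaxivity, and a fourfold concentration range can look straight while this happens. If association doubled the monomer's r1 and left the larger probe unchanged, a true sixfold advantage would appear threefold, and you would wrongly cancel the synthesis.

1. Assay both stocks for Gd. Prepare each probe at about 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows. Extending the low end matters most.
2. Measure T1 under your existing conditions, replicating the buffer blank and the weakest solutions. At 0.02 mM, rate errors of 1% become roughly 5% in r1.
3. Work out r1(c) = [1/T1(c) − 1/T1(buffer)]/c for each tube, using seconds and mM Gd.
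4. Plot these values against log concentration with error bars. Recheck the blank if you see a trend proportional to 1/c.
5. Keep the ordinary slope for any probe whose plot is flat. If the plot climbs, show the curve, label each value with its concentration and use the dilute plateau. With no plateau, the lowest reliable value is a probable upper bound.
6. Calculate the advantage as four times the larger probe's dilute r1 per Gd, divided by the monomer's dilute r1. If only the monomer's value is an upper bound, this ratio is a probable lower bound.

Take that ratio and its uncertainty to your group. The evidence for association is indirect and covers few peptides, so your original lines may yet hold, and these plots will tell you. Explain also that passing your threshold in buffer does not establish collagen-bound relaxivity or liver contrast.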